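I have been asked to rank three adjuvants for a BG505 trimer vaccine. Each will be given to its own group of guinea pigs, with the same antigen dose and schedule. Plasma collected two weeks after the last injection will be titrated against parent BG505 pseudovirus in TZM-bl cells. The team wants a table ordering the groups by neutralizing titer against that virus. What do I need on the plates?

A titer arises from all the antibodies in a plasma acting together to block entry. As I dilute the plasma, the reporter signal returns, and the dilution giving half inhibition is the ID50, wherever those antibodies bind.

Guinea pig BG505 responses do need extra care when a mutant is used to name an epitope. The 289-glycan knock-in, P291S, abolishes neutralization by some C3/V4 antibodies, so they can be mistaken for antibodies to the 241/289 glycan hole. If I had to name targets, I would need separate 241, 289 and 465 knock-ins alongside C3/V4 mutants.

But this table concerns only potency against the parent. I am using no knock-in and assigning no epitope, so that mistake cannot enter the ranking.

I will run duplicate dilution series with virus-only wells, cell-only wells, preimmune plasma and VRC01, spreading the groups across plates. Then I will fit each animal's ID50 and rank the adjuvants by geometric mean titer, with confidence intervals. The parent is the only virus I will request.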